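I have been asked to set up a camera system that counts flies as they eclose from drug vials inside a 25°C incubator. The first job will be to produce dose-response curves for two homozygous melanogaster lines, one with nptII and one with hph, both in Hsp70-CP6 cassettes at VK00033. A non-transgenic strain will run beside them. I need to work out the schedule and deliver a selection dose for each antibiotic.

My temptation is to load everything once and leave the door shut. That suits nptII, which protects against G418 unheated. But this hph line needs heat shock as it develops, so the camera could faithfully record carriers failing on hygromycin, and I might wrongly condemn the line.

I therefore need removable vial holders. At 24 hours, the hygromycin series comes out for 30 minutes in a 37°C bath, three-quarters immersed for the parents' sake, and then goes back to 25°C. I will repeat that every second day for a week, remove the parents, and record for two more weeks.

The non-transgenic and solvent vials for that series must be bathed too, or I would confuse heat deaths with drug deaths. I will cover at least 35 to 65 µg/mL hygromycin B, and centre the unheated G418 series on 350 µg/mL.

Heat probably works by raising enzyme levels, though my counts cannot distinguish that from general stress protection. I will report the lowest doses that eliminate non-carriers and preserve carriers, with the bath schedule written into the hygromycin protocol.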